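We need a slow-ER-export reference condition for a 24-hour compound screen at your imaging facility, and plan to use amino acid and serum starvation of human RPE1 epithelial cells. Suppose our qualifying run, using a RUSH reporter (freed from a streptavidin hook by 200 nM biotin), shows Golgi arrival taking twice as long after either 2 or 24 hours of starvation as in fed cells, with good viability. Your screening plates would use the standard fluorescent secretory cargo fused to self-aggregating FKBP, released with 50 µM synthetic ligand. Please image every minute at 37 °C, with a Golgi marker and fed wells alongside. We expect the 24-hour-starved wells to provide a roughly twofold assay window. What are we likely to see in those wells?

Golgi arrival time includes ligand entry, cargo release, ER export and transport to the Golgi. The twofold delay will carry over only if it arises in a step that both reporters share.

In RUSH, biotin must first enter the cell and reach the hook. At 200 nM, it is about 200 times below the customary 40 µM and below the micromolar half-saturation range of its sodium-dependent transporter. Uptake should therefore depend on transporter activity. Streptavidin also captures biotin almost irreversibly, so empty hook sites consume the incoming supply, and release can be limited by cumulative uptake. Starvation could alter surface transporter levels, the sodium gradient or the number of empty sites. Any of these could delay arrival without slowing export. Good viability does not exclude this, and equal delays at 2 and 24 hours fit either explanation.

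The FKBP cargo bypasses that step. Its ligand is membrane-permeant and supplied at 50 µM, so disaggregation should be comparatively quick and independent of the biotin transporter. Any delay caused by biotin delivery would disappear.

Before release, however, this cargo spends 24 hours as aggregates in starved cells, where synthesis falls and ER autophagy may remove it. The wells may therefore be dimmer. Normalizing each cell to its own starting signal corrects for brightness, although a smaller cargo load could itself clear faster.

After release, both reporters need COPII, and starvation can reduce exit-site activity, so some real slowing is possible. Its size need not match between cargoes that are recruited differently, and the RUSH run has not isolated it. Imaging every minute with a Golgi marker should resolve a twofold change in a process lasting ten minutes or more, so detection is not the limitation.

The 24-hour-starved wells are thus likely to show dimmer cargo reaching the Golgi at closer to the fed rate than expected, possibly with no usable window. This remains a prediction, since release and export have not been measured separately. Before committing screening plates, run one pilot with the actual FKBP cargo and 50 µM ligand in fed and 24-hour-starved wells, and adopt starvation as the reference only if normalized arrival times separate adequately there.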